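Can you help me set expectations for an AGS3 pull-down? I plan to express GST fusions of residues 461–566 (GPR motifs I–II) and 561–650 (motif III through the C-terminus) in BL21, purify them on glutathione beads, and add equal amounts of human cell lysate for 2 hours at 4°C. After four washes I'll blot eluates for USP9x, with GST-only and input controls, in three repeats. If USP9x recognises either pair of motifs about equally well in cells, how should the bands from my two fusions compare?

I'll start with how much bait each pull-down contains. The inserts are 106 and 90 residues, giving fusions of roughly 38 and 36 kDa, so equal masses are equimolar to within about 5%. Assuming 10 µg of fusion in 0.5 mL, I get roughly 270 pmol, or 0.5 µM. A milligram of lysate might supply around a picomole of USP9x or less, so neither bait should run out.

Could one fragment be scarce or misfolded and falsely look inactive? GPR motifs are short, largely flexible sequences that adopt structure on binding, so there is little folding for BL21 to get wrong, and the split falls between motifs II and III. Clipping of flexible tails is possible, and with weak binding the signal would fall roughly in proportion to intact bait. But making one band nearly disappear would take a severalfold to tenfold shortfall, which I would readily see when matching the fusions on a stained gel.

I also wonder about lysate Gαi, which binds GPR motifs in its GDP state and might mask them. At a rough few to few tens of picomoles per milligram of lysate, against more than 500 pmol of motifs, it could occupy only a small fraction. Both baits carry two motifs, so I see little room for bias there either.

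Two hours should allow ample binding. Four washes could favour the more slowly dissociating complex, but nothing here suggests that two related, similarly recognised motif pairs would have very different off-rates.

I would therefore expect a USP9x band near 290 kDa with both fusions, at similar intensity for equal amounts of intact bait, and little or none with GST alone. Both may represent only a small share of the input, and I wouldn't read a difference of less than roughly twofold as a real preference.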